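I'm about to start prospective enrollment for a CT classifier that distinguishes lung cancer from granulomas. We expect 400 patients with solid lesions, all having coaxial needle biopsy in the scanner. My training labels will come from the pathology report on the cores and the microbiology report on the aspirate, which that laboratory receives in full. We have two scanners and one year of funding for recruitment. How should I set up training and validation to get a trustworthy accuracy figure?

Start with the labels. Cores can miss something like one cancer in ten, so your model would learn some tumors as benign and be penalized for recognizing others.

Before enrollment opens, ask for the aspirate to be shared. The operator takes the cores, removes the gun, and draws on the introducer with a 10 mL syringe before pulling it out. Microbiology gets its portions unfixed, and what remains goes into formalin to be embedded as a cell block. Do this for everyone, since a convincing benign core can still be a miss. The block is the weaker test, but its errors only partly overlap with those of the cores, and it could recover around half the overlooked cancers.

Code a lesion as malignant if either preparation shows cancer. Verify the others through surgery, further biopsy or roughly two years of observation, including suspicious lesions with positive cultures. Store both readings, because the expected gain rests on thin evidence and needs checking in your cohort.

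Then split by patient, balance scanners and diagnoses across the sets, and lock the test set before tuning.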